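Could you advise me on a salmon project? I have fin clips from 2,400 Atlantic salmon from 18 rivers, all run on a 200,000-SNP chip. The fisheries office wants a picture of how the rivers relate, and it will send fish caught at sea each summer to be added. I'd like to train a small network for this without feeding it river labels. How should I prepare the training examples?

Show the network two corrupted versions of each fish, and use a contrastive loss to bring them together while pushing other fish away. Your most important choice is to corrupt them by actually changing alleles.

For each version in each batch, pick two independent rates uniformly between 0 and 0.99. The first is each marker's chance of flipping: 0 and 2 go to 1, while 1 goes to 0 or 2 on a coin toss. The second is its chance of then being marked missing. One-hot encode these four states, and have the encoder return a three-dimensional unit vector.

You may be tempted to skip flipping, since no chip makes that many mistakes. That could leave you with around four times as many misassigned fish, and blanking more markers would not recover them. The suspected reason is that exact surviving calls let the network recognize individuals without learning ancestry.

The evidence comes from strongly differentiated populations, and your rivers may be subtler. Try both corruptions separately and together over several seeds, assigning withheld fish by their three closest training neighbors.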